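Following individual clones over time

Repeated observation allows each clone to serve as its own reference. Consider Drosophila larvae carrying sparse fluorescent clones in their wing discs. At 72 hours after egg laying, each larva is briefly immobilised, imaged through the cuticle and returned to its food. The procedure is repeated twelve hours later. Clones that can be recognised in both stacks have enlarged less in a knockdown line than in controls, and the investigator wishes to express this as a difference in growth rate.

The age of the tissue and the length of the interval resemble those of a troublesome explant experiment. When early third-instar discs spend half a day in low-ecdysone medium, their growth may fade for reasons unrelated to genotype. Adenosine deaminase, at roughly 8.3 ng/ml, is added to such cultures to remove extracellular adenosine, a possible inhibitor.

These discs, however, never leave the animal. They remain bathed in haemolymph, with the larva's own secreted deaminases, and there is no culture medium to correct. The conventional calculation therefore applies.

Measure each clone's volume at both visits by three-dimensional segmentation, excluding any whose full depth cannot be resolved. Its specific growth rate is the natural logarithm of the final volume divided by the initial volume, all divided by twelve hours. A clone that exactly doubles thus has a rate of about 0.058 per hour. Average the clones within each larva, then compare genotypes with larvae as the independent units. Provided that staging, temperature and handling match, a reliably lower value can be read as slower growth in the knockdown line.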